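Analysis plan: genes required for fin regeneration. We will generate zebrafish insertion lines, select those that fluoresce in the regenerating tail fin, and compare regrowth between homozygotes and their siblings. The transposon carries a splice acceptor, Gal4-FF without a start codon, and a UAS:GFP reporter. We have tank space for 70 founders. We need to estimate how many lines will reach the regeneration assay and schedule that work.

The usual plan multiplies founders by a standard trapping rate, but that rate depends on the activator. Here Gal4 exists only as a fusion made at the trapped gene's own level. Attenuated Gal4-FF probably falls below detection under those conditions, so we could have no lines to assay. We will therefore use Gal4-VP16, whose overexpression toxicity has not been evident in such fusions.

The evidence comes from one backbone, so we will check ours before raising fish. Each version will be injected at 25 pg, with and without 25 pg of transposase mRNA, and imaged at three days with identical settings. Embryos without transposase should be dark, and nearly all those with it should contain fluorescent cells. A dimmer Gal4-FF version will be dropped.

Raising the brightest 20–30% of Gal4-VP16 embryos should give roughly one line per seven founders, or ten lines before selection for fin expression. Early crosses will update this estimate. Before interpreting regrowth, we will require activation of a red UAS tester, confirm an in-frame fusion, and measure residual wild-type transcript in homozygotes.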